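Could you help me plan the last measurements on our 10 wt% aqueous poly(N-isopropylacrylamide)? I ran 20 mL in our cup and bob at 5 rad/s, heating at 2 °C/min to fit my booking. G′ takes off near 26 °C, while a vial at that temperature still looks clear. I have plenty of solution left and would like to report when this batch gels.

Your curve pairs the liquid's stiffness with the sensor's temperature, and during rapid warming the sensor may be the cooler one. Your 26 °C could therefore be an underestimate. Not every lab sees this, so find out which way yours shifts. Reload for each of four ramps, at 2, 1, 0.5 and 0.2 °C/min, and quote the onset where further slowing changes nothing. That takeoff can reflect pre-gel association in a still-clear solution. For gelation itself, hold at successive temperatures and find where tan δ no longer varies with frequency.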